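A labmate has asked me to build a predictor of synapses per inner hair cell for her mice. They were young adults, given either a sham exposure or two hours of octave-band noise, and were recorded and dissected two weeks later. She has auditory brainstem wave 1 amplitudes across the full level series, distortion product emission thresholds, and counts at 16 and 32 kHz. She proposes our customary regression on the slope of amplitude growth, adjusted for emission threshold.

Is there any reason to depart from her plan? I would if these were old mice, or mice that had aged for many months after exposure. Their loss is broad, and a single wave 1 amplitude at 60 dB SPL predicts it better than a slope or the response at 80.

Her animals were collected after two weeks, however. That means I should expect a focal lesion, for which dropping to a lower level brings no benefit. The adjusted slope is a sensible choice, and I will use it.

For each ear and frequency, I will regress amplitude on level across the series, then fit synapses = b0 + b1 × slope + b2 × emission threshold. The coefficients will come from her own exposed and sham mice, so the lesion is represented in training. As always, I will run repeated ten-fold cross-validation by animal against intercept-only and emissions-only baselines. I will report errors for each frequency, since predictions inside a lesion can miss by several synapses.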